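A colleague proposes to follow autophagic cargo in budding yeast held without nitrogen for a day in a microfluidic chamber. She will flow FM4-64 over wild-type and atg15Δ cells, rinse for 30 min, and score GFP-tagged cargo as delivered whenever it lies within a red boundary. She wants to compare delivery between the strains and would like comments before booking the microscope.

Begin with a 3 h chase in starvation medium, and verify each strain's labelling before scoring. If dye remains on the plasma membrane, even cytoplasmic cargo lies within a red boundary.

Thirty minutes suits log phase, but early stationary yeast reportedly needs much longer. Early stationary atg15Δ cells also trail wild type, and many are still incompletely labelled at 3 h. Nitrogen starvation in a chamber may or may not do likewise, so count clean vacuolar rims against surface or punctate signal. Keep FM4-64 if both strains are almost uniformly clean, and otherwise score delivery against a validated independent vacuole marker.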